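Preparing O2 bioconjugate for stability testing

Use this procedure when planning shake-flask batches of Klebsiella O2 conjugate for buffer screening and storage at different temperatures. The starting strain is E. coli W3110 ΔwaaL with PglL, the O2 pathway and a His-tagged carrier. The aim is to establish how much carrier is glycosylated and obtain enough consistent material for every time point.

1. Induce a pilot flask and a control without PglL. Good protein expression alone does not show that sugar is being attached.

2. Run whole-cell lysates on an anti-His Western blot, avoiding saturation because it distorts band ratios. Calculate conversion as the upper ladder's signal divided by total carrier signal.

3. Keep the host if most carrier is glycosylated, since the waaL deletion suffices in some systems. Otherwise, confirm O2 synthesis, because transfer cannot occur without glycan.

4. If O2 is present and conversion is low, delete all five genes from wbbH through wbbL by lambda Red. This step makes the big difference. These remnants of the native O-antigen pathway suppress PglL glycosylation with O2, and removing them takes conversion from approximately 10% to 90%.

5. Grow mutant and parent in parallel, measuring conversion and yield per litre. The rise in total sugar yield rests on informal observation, so check it before scheduling batches.

6. Bank the better strain and use it for every stability batch, so that a host change cannot confound the storage results.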